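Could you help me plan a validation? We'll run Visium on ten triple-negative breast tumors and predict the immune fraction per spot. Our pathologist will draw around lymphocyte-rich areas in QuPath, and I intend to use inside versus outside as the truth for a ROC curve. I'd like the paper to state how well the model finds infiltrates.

Use "inside" as positive, but get a second reading before trusting "outside." Drawn regions on breast tumor sections can miss entire infiltrates, and your curve would charge the model a false positive for each spot it correctly finds there.

1. For each tumor, list outside spots predicted above the third quartile plus 1.5 interquartile ranges.
2. Match their number with random other spots from the same slide, and add inside spots where you have them.
3. Export 100 × 100 micron H&E tiles centered on these spots, with overlays off and coded filenames.
4. Ask a different pathologist to score infiltration as 1, 2 or 3, from low to high. Above all, withhold the groups, model output and QuPath drawings.
5. Run a one-sided Wilcoxon rank-sum test for candidates scoring above random tiles, and compare them with inside tiles too.

Higher grades than background support real infiltrates among your disputed calls. In the paper, give the three grade distributions, and show the original ROC curve beside one that leaves out the regions confirmed as omitted.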